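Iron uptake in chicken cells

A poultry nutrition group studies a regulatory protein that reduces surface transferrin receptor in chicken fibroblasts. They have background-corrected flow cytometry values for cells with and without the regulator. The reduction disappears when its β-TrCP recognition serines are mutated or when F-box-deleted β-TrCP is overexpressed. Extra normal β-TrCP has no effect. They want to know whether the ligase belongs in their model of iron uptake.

Ordinarily, the two blocks would count as separate confirmations, but they manipulate the same variable. To see this, write activity in a simple model as A = B + m(L + P). Here B is motif-independent activity, m is motif availability, L is the ligase's contribution, and P is that of other partners.

Mutation sets m near zero. A truncated receptor sitting on the motif does likewise. Both give A ≈ B for any split between L and P. Extra normal receptor need not occupy the site as persistently, so it cannot determine the split either.

We need L = 0 with m preserved, which calls for knocking out both β-TrCP genes. In each line, calculate A = 1 − (signal with regulator / signal without). Subtracting mutant from wild-type activity then estimates P in the knockout. A difference near zero, restored by receptor add-back, puts the ligase in the model. A positive difference supports another route. Knockdown leaves an unknown part of L and cannot isolate P.

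The underlying evidence is narrow and inconsistent even in human cells, so make this comparison directly in the fibroblasts.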